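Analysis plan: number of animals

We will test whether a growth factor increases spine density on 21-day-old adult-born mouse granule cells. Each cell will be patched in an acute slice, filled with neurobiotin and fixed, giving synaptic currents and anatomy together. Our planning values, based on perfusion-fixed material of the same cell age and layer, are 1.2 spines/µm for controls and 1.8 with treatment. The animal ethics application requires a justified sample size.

We will power for a difference of 0.6 × 0.56, or about 0.34 spines/µm. Young granule cells can show roughly 45% fewer spines after patching and filling, even when brightly labeled, so gains in sliced CA1 are no guide. The 1.5-fold ratio should approximately survive while the difference shrinks. At unchanged variance, this requires about three times as many animals. Because the factor is weakly supported, a pilot will measure filled-to-perfused density and between-animal variance before numbers are finalized. Treatments will be compared only within one preparation.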